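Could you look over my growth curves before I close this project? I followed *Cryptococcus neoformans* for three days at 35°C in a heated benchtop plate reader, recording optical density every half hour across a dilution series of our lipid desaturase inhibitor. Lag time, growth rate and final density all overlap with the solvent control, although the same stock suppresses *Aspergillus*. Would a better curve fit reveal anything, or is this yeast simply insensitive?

A cryptococcal growth curve describes susceptibility only in the atmosphere where it was recorded. Without gas control, your reader supplies roughly 0.04% CO2, compared with about 5% in tissue. That difference changes the yeast's membranes and can conceal a lipid inhibitor's activity, which refitting cannot recover.

Split one suspension between duplicate dilution plates in MOPS-buffered RPMI at pH 7, without serum or Tween 80. Use breathable seals and add a fluconazole series for comparison. Run one plate in air and one under 5% CO2, matching temperature and shaking. If you lack a gas module, use two incubators and take endpoint readings.

Compare each series with its own solvent control, since CO2 itself can slow growth, and verify adequate growth and stable pH. At 72 hours, find the lowest visibly clear concentration on each plate and divide the air value by the CO2 value. A repeatable ratio of at least four is credible.

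Few compounds have been examined this way, so a shift is not guaranteed. Continue if potency under CO2 nears your *Aspergillus* result, and shelve the species if both runs show nothing.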